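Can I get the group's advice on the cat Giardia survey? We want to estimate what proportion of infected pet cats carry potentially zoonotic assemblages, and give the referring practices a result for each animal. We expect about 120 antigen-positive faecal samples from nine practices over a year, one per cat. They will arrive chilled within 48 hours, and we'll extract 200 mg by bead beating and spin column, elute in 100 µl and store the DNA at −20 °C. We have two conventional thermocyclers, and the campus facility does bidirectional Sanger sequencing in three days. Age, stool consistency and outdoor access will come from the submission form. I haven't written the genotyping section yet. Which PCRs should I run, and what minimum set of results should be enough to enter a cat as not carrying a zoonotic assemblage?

My starting point would be nested PCR and sequencing of beta-giardin, gdh and tpi, which distinguish the feline assemblage F from the potentially zoonotic A and B. The multicopy small-subunit rRNA gene amplifies more readily, but its usual short fragment separates A from F poorly, so it can't support your negative call.

Would a clean F sequence be enough? A Sanger trace shows whichever template dominates the amplification, and a minority below roughly 10 to 20%, as a typical limit, disappears into the baseline. Cats can carry mixed infections, so one shedding mostly F with some A could look identical to one with F alone. Reading both strands examines the same product again, and extra loci may all return the same majority. Because you are asking whether each cat carries any A or B, that risks both underestimating the proportion and falsely reassuring owners. Assemblage-specific primers let the minority amplify without that competition, and they work on your cyclers. They can cross-react, though, so a band needs sequence confirmation.

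An empty lane could also mean degraded DNA, inhibition or too little template. Chilled delivery, bead beating and frozen storage make poor recovery less concerning, and amplifying single-copy Giardia loci from the same extract argues against gross inhibition. A scarce template can still miss one tube by chance, which justifies duplicates.

I would therefore sequence beta-giardin and gdh, and run separate A-specific and B-specific nested tpi PCRs in duplicate on every sample, with positive and no-template controls. Sequence-confirmed A or B in any assay counts as potentially zoonotic. Enter a cat as negative only with F, or another host-adapted assemblage, at both general loci, no A or B double peaks, and both specific assays negative in duplicate. Report that as "no zoonotic assemblage detected", and anything incomplete as undetermined. I'm confident in this design, although I can't predict how many mixtures it will uncover.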